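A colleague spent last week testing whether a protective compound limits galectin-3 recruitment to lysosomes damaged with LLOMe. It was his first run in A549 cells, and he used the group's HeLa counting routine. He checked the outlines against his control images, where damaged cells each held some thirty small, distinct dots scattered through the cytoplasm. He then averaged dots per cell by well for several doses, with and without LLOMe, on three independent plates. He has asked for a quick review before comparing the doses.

A count follows recruitment as long as additional recruitment creates additional separate objects. That link breaks in cells that draw the reporter into just one or two big aggregates, because a partly effective compound can deplete an aggregate and leave it countable. Had his images looked like that, I would have requested summed dot area and the ratio of dot to cytoplasmic intensity for every cell.

His A549 controls contain about thirty distinct dots per cell, and he has already confirmed that the software outlines them properly. If fewer lysosomes recruit galectin-3, he will count fewer dots. The inherited routine suits these cells, and there is no reason to rescore the images.

He should proceed with the comparison, setting each dose against the LLOMe-plus-vehicle wells on the same plate and using the three plates as replicates. As usual, he should show the wells without LLOMe and check for cell loss. A consistent decline in counts can then be reported as reduced galectin-3 recruitment at the time he imaged.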